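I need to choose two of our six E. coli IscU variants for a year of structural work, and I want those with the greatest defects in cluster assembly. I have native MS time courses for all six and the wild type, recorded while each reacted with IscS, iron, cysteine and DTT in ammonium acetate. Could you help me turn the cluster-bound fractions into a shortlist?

Hold off on the shortlist, because these curves may conceal the defects you want. Ammonium acetate inhibits IscS-driven assembly. If sulfur delivery becomes the slow step, a competent scaffold and an impaired one can fill at similar rates, and no fitting will recover the difference.

1. Deplete all seven preparations of zinc to a similar extent, since zinc blocks iron binding. Transfer them and IscS into deoxygenated 200 mM ammonium formate, pH 8.0.
2. Below 2 ppm oxygen, mix 10 µM IscU, 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT, then add 0.2 µM IscS.
3. Follow each reaction at 456 nm beside a duplicate in 50 mM Tris, 150 mM NaCl, pH 8.0. Formate is itself somewhat inhibitory, so calculate the ratio of initial slopes and check that the variants fall in the same order in both media.
4. Repeat the infusions with fresh formate reactions, and compare them with the optical curves.

Choose variants that lag behind wild type by both techniques. Investigate any whose rank changes with buffer before committing a year to it.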